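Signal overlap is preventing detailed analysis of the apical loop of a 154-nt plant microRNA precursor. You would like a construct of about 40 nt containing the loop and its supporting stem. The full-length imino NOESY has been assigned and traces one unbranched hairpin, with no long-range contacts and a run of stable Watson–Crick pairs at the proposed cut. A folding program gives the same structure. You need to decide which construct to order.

**Action:** Cut across the assigned stem, keeping both partners of every retained pair, and order that hairpin.

A ladder of truncations followed by single-nucleotide scanning is useful when an unassigned, multidomain RNA must be cut at uncertain boundaries. Stranded segments can then mispair, and an end nucleotide may support a distant element. Here the assignments establish the pairing, the cut leaves no strand without its partner, and there is no second domain to disturb. Overlay the hairpin's imino spectrum on the parent's under matching conditions, allow for changes at the new terminus, and proceed.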